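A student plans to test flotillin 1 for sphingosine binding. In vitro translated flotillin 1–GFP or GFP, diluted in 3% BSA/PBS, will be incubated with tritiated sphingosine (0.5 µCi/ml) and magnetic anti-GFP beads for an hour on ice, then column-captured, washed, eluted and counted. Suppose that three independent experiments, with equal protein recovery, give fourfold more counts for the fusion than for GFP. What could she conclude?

Suppose we called this binding and were wrong. Which step could have fooled us? GFP accounts for tracer held by the tag, beads and column, and equal recovery excludes simply having more protein. Neither tells us whether flotillin, outside a membrane, exposes greasy surfaces that collect any lipid.

For that to explain the result, casual sticking would have to produce three times the GFP background despite the albumin. At 3%, BSA is roughly 450 µM, whereas the tracer is roughly tens of nanomolar at typical specific activities, and the translated protein is also scarce. We therefore have an enormous excess of a lipid-binding competitor, followed by washes that strip weakly held tracer. Indiscriminate sticking remains possible, but it is the less likely explanation under these conditions.

We might also have captured a partner or some lipid from the translation mixture. Both samples contain that mixture, so the material would have to travel specifically with flotillin. Nothing here points to that, although it limits how firmly we can call the binding direct.

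She can reasonably conclude that flotillin 1 binds sphingosine in this assay, with the enrichment attributable to the flotillin portion of the fusion. The fourfold figure gives neither an affinity nor a stoichiometry, and it does not establish selectivity over other lipids. Competition with unlabelled sphingosine versus other lipids would address selectivity, and purified protein would establish direct contact.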